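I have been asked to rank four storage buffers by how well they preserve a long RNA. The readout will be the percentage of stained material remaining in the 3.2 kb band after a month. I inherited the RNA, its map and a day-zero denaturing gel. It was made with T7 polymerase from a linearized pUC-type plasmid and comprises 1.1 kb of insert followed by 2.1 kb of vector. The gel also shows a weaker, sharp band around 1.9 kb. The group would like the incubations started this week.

My readout treats everything short as damage, so I need to know whether this RNA started at one length. Random breakage should give a smear. A sharp band in a transcript containing this much vector makes me think of the pUC origin, which can halt about half of T7 polymerases without being labeled a terminator. I could be scoring intact short transcripts as decay.

I will first follow the map downstream from the transcription start and mark the origin's edges. If 1.9 kb lies between them, it is my main suspect. I cannot demand an exact match, since the stop has not been pinned down, and I cannot assume the same efficiency for every orientation or reaction mix.

The band's weakness does not reassure me. With equal molecule counts, it would be only about 60% as bright as the long one. I will calculate S as its intensity divided by 1.9, F as the long band's intensity divided by 3.2, and the stopped fraction as S/(S + F). If I need confirmation, an insertion ahead of the stop should enlarge the short RNA by that amount, while cutting farther downstream should not affect it.

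What matters most is replacing the template. Redigesting or amplifying the same stretch would preserve the stop. Ending before the origin would do if the group accepted a shorter RNA. To keep 3.2 kb, I must either clone in enough DNA to push the origin's near edge past that distance or change sources. The quickest route is to amplify 3.2 kb of origin-free cDNA with a T7 promoter on the forward primer.

I will verify that this is the only T7 promoter, then run a small, DNase-treated reaction on a denaturing gel to catch new stops. My fallback is to scale up the old reaction and gel-purify the long band. The incubations can start once day zero shows one band.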